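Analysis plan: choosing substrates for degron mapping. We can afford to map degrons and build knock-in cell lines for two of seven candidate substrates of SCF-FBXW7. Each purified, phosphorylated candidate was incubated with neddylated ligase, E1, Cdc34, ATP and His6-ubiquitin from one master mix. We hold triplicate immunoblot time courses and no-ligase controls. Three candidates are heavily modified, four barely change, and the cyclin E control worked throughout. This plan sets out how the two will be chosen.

The natural first move is to quantify the existing blots and take the top two. That could discard the best substrate, because every reaction contained His6-ubiquitin. This tag can strongly suppress modification of one substrate while sparing another of the same ligase. A shared master mix, consistent triplicates and good cyclin E ladders cannot exclude that bias. Selection will therefore rest on rates measured with untagged ubiquitin.

1. We will run all seven candidates and cyclin E with untagged ubiquitin. The four weak candidates and cyclin E will also get parallel His6-ubiquitin reactions, with everything else fixed.
2. Reactions at 30°C will contain 0.2 µM substrate, 75 µM ubiquitin, 170 nM E1, 0.25 µM Cdc34, 50 nM neddylated ligase and 5 mM Mg-ATP. Each will have a no-ligase control. Aliquots will go into SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes.
3. We will blot for each substrate and calculate conversion as 1 − U(t)/U(0), where U is its unsaturated, unmodified band. The score will be the initial slope minus the no-ligase slope. Ladder intensity is unsuitable because the antibodies differ.
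4. If untagged ubiquitin selectively improves a weak candidate, we will discard the original order as biased. A similar gain in cyclin E would suggest a general tag or stock defect.
5. For candidates that stay weak, we will check folding, binding and phosphorylation, and test UbcH5b separately.
6. The two highest scores under matched conditions with untagged ubiquitin will go forward.

The three existing positives remain positives if their modification requires ligase, although their ranks may change. Evidence for the tag effect is narrow and qualitative, so no correction factor can rescue the old numbers. Our paired reactions will show whether it matters here. Whether FBXW7 regulates the chosen proteins in cells remains a separate question.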